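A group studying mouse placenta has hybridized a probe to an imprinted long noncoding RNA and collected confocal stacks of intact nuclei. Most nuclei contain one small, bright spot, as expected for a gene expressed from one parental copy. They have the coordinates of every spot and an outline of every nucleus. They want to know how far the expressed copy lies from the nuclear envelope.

Start with what produces a spot. The probe lights up wherever RNA accumulates, so the observed position is r = g + u, where g is the source allele's position and u is the RNA's displacement. Reading r as g assumes that u is negligible. Yet RNA collected micrometres away can look just as compact, and for some transcripts most single spots may be displaced. Evidence for this is narrow, so test it in placenta.

One equation cannot supply two unknowns, which means g needs its own label. Detect the RNA in undenatured cells with a biotinylated probe and tyramide, alongside an RNase control. The deposit survives while you permeabilize again, denature and hybridize a locus DNA probe in another colour.

In nuclei showing both alleles, calculate d = √(Δx² + Δy² + Δz²) from the spot's centre to the nearer allele's centre. Compare the distribution with a resolution-based cutoff, such as 1 µm.

If d is consistently below it, measure envelope distance from the tagged DNA signal. If d is often larger, either allele could be the source, so abandon this tag. Until that test, your coordinates locate only RNA.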